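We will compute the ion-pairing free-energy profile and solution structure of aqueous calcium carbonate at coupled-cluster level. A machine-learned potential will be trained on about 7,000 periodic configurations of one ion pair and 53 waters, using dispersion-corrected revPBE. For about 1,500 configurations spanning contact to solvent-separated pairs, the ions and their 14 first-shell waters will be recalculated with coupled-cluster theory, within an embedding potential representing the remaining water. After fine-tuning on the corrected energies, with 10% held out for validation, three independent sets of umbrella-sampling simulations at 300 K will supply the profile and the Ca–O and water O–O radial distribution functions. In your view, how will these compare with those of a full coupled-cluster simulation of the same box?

I first want to count what actually gets corrected. Fourteen of 53 waters is about a quarter, leaving 39 described by density functional theory. The box has roughly 90–100 water–water hydrogen bonds, and I estimate that only about a tenth lie wholly within the cluster, all in an environment distorted by the ions. Embedding lets the outer water polarise that cluster, but does not upgrade interactions among the outer molecules.

Could fine-tuning generalise to them? It may shift their behaviour, but the labels contain no coupled-cluster information about them. The held-out energies share that omission, and three simulation sets would reproduce it.

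For ion pairing, the omission matters less. The strongest ion–ion and ion–water interactions are corrected, and outer-water errors should largely cancel between contact and solvent-separated states. Cancellation becomes less secure at larger separations, where two complete shells can require more than 14 waters.

I therefore expect the Ca–O first peak and the contact-to-solvent-separated profile to be close to full coupled cluster, with residual free-energy errors of roughly a few kJ/mol. The O–O distribution will remain essentially that of dispersion-corrected revPBE, possibly with uncontrolled fine-tuning shifts. Any match would reflect that functional's already reasonable water structure. To claim coupled-cluster O–O structure, I would add coupled-cluster training data for bulk-like water.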